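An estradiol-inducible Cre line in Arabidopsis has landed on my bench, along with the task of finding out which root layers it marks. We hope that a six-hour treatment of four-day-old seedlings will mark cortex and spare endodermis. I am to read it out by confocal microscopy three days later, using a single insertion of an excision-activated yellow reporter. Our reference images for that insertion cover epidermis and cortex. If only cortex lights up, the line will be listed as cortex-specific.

The natural first move is to image a few dozen seedlings and see whether the endodermis is dark in all of them. That would establish consistency. But every seedling carries the same reporter insertion, so any weakness it has in endodermis would be just as consistent.

I know of this from mouse work. TRE-tdTomato-sypGFP gives little signal in tagged mitral cells of the olfactory bulb, conceivably through silencing, while neighboring accessory neurons shine. A mixed population ends up looking selective. A root is a long way from a mouse brain, and our insertion may be perfectly even across layers. Still, none of my reference images shows that it can label endodermis.

My first step is to get roots in which endodermal cells have definitely recombined. I can cross the reporter to a constitutive Cre line and select descendants that inherit the excised allele, confirming it by PCR. Every cell will then carry the activated reporter.

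Next I will image those roots at seven days, in the same zone and with the same laser power and gain as the experiment. A cell wall counterstain will let me assign layers without relying on the yellow signal. If the endodermis is clearly labeled, I can trust its darkness after the six-hour treatment.

If it is dim, I will obtain another Cre reporter and verify that it displays endodermis. I will combine it with our inducible line and repeat the treatment with the same estradiol concentration, duration, seedling age and three-day wait. Raising the dose instead would change which cells recombine and answer a different question.

Last, I will score each layer with both reporters, counting it as marked if either shows convincing label above its Cre-negative control. I am starting the control cross this week, and meanwhile the stock record will name the reporter and list only the layers it detects.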